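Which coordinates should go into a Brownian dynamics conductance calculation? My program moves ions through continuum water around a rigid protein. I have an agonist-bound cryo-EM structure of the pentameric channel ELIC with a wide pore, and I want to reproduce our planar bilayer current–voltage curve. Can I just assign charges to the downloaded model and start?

Prepare relaxed coordinates with all-atom molecular dynamics first. A rigid protein is effectively under infinitely strong restraints. Cations can enter largely through gaps between the extracellular subunits, and a cryo-EM model may have tight gaps above a wide pore. Your program cannot widen them, so it may predict rectification that does not exist and several times too little inward current.

Build a membrane system, remove backbone restraints gradually, and simulate about four copies for 1 µs apiece without voltage. Keep the agonist in place with weak distance restraints. The duration matters, as rearrangement can take half a microsecond or more.

Follow each domain's RMSD, pore hydration, and the widths of the pore, top opening and side gaps. From the plateau, choose at least two frames with typical gaps and open, hydrated pores, before calculating their currents. Use these as your rigid structures, and run the downloaded model alongside them.

Fit positive and negative branches separately against your bilayer data. Some mismatch may remain. Support for this remedy is narrow and comes from all-atom simulations, so check whether lateral entry actually increases in your ion trajectories.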